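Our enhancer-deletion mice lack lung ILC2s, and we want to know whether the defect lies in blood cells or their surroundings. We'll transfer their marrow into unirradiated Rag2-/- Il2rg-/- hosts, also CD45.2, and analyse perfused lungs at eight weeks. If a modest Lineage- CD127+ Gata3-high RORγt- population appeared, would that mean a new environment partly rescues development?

"Appeared" implies a starting point that you won't have observed. When something is measured only after an intervention, anything present all along looks like its effect. With no allele separating graft from host, native lung cells could pass for rescued ones, sending you after a stromal defect when the block is intrinsic to the marrow.

That phenotype can't prove donor origin, because Rag2-/- Il2rg-/- lungs sometimes contain immature cells that match it. Only some labs detect them, so examine untransplanted mice from your colony in the same session.

Extend the gate to require ST2 and CD25, since the host population lacks both. It should be practically vacant in untransplanted mice and well populated after wild-type marrow. As your hosts are unirradiated, also confirm engraftment through B or T cells. Claim rescue only if mutant recipients have ST2+ CD25+ counts clearly above the untransplanted level.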